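A hasty reader of a splicing assay may call an insert inactive because it behaves like the published neutral sequence. Yet that sequence can contain an overlooked motif that suppresses a splice site. A true suppressor then merely ties with it, and an inert insert seems to enhance splicing.

Mouse genetics has a similar trap. Conditional knockouts carry inserted DNA that should be harmless until the enzyme Cre deletes the gene. In one Atf4 allele, the insertion already disrupts the gene, so deletion appears to do nothing. In both cases, the reference produces the very outcome being sought.

Consider a worked case.

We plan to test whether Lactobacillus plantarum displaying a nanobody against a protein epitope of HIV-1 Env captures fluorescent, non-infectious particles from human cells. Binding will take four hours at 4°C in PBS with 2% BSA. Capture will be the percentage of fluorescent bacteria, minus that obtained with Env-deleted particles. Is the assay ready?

The whole result rests on one comparator, assumed to be idle because one component is missing. Whatever such a comparator does by other means is deducted from the treatment. Here the Env-deleted particle corresponds to the neutral insert or the mouse without Cre. It retains producer-cell glycoproteins, and if it sticks unusually well, a useful nanobody could be rejected.

With L. rhamnosus, Env-deleted particles can indeed stick more than Env-bearing ones, probably through bacterial lectins that albumin leaves unblocked. Unlike a broken allele, this control can be rescued: 50 mM methyl-α-D-mannopyranoside cuts its binding roughly four- to sixfold while sparing nanobody capture.

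For L. plantarum this is only a suspicion, so run a pilot. Test both particles, matched by p24 content, on display and empty-vector cells, with and without 9.7 mg/mL sugar. With sugar, Env-deleted binding should be low on both strains and capture should hold. If background persists, titrate the sugar or try another competitor. Then report display minus empty-vector signal, using Env-bearing particles.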